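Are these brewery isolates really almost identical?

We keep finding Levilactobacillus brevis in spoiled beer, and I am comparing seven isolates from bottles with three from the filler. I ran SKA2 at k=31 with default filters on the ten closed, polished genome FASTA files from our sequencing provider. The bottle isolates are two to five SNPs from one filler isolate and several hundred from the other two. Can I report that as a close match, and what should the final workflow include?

Yes, you can report a close match.

Small SKA2 distances deserve suspicion when they come directly from reads below about 30×. There, the default minimum k-mer count of 5 throws out real variants along with errors, and you would choose a cutoff with `ska cov` and rebuild. You supplied finished assemblies, however, and count filtering does not apply to those. There is no threshold to tune, so the ordinary workflow is the right one.

1. List each sample name and its FASTA path, separated by a tab, in a file such as `genomes.tsv`.
2. Run `ska build -f genomes.tsv -k 31 -o brewery`, or keep your existing build if that is how you made it.
3. Run `ska nk brewery.skf` as a routine check. Each isolate's split k-mer total should be near its genome length, though somewhat lower because repeated sequence collapses.
4. Run `ska distance brewery.skf`. Read the unshared split k-mers alongside the SNP counts, since isolates with very similar chromosomes can still carry different plasmids.
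5. If you want a figure, make an alignment with `ska align` and give it to your usual tree program.
6. State the software version, the value of k, and that the inputs were assemblies.

The usual limits of split k-mers remain. SNPs in repeats can be missed, as can those with another variant within (k−1)/2 bases, which is 15 bases for you. If the exact count for one pair matters, align those two genomes directly.

Your bottle isolates are very closely related to one filler isolate and clearly distinct from the other two. That makes the spot where you collected it a sensible place to investigate, although the distances alone cannot tell you whether the filler contaminated the beer or both picked up the strain further upstream.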